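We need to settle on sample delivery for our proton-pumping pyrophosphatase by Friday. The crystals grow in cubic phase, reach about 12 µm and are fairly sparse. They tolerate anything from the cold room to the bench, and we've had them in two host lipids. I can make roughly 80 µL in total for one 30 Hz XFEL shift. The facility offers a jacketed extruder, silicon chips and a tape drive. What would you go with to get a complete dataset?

I'd go with the jacketed extruder, starting at about 20 °C, provided a crystal count before Friday supports it. It takes the crystals in the phase they grew in, and your main risk is running out of sample at a low hit rate.

Use a 50 µm nozzle at about 0.2 to 0.3 µL/min, which advances the stream roughly 55 to 85 µm between pulses. Allowing for tests and losses, 65 µL gives around four to five hours and 400,000 to 600,000 shots. A reasonable target for molecular replacement is 10,000 indexed patterns, so about 2 to 3% of all shots must index.

There are three things to do this week.

- Count crystals in a film of known thickness. At this size, 1,000 per µL gives very roughly 1% hits with a microfocus beam, so you want around 5,000 per µL if half the hits index.
- Extrude blanks of both lipids made with your precipitant at 20 and 4 °C, then confirm with a few microlitres of sample. If both run steadily and diffraction is comparable, take the one with more crystals.
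- Ask whether the chamber is under vacuum. Monoolein is fine at 20 °C in air or helium, but evaporative cooling can crystallise it, so vacuum favours a host such as 9.7 or 7.9 MAG.

If either host stays cubic at 4 °C (monoolein can crystallise below about 17 °C), try running part of the first loading cold. A stiffer stream can widen and form lumps under the pulses, putting more crystals in the beam and perhaps doubling hits at the same flow. The gain is uncertain for your lipid and chamber, so stay cold only if indexed patterns per shot rise.

If the count falls well short, or neither lipid flows steadily, choose the chips. They are especially useful if the facility can locate crystals beforehand and aim at them, since blind rastering still suffers from low density. Spread the phase thinly under high humidity and seal it promptly. I'd skip the tape drive, which generally suits liquid slurries better.

On the day, remove excess precipitant and add only enough lipid to make the phase clear, because every addition dilutes the crystals. Load 20 µL first and keep chips ready. If that loading yields fewer than about 3,000 indexed patterns, try a chip before committing the rest.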